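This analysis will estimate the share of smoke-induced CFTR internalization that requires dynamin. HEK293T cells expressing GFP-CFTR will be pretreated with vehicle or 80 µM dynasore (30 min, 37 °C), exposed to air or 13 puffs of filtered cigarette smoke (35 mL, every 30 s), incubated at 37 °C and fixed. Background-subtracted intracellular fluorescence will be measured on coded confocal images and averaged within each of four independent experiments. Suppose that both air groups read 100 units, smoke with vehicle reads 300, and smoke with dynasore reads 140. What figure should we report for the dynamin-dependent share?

Your calculation should use the smoke-induced increase above each matching air control. Smoke adds 200 units with vehicle and 40 with dynasore, so the drug removes 160 of 200. Comparing 140 directly with 300 would give 53%, but that wrongly counts the pre-existing intracellular pool as part of the response.

The main question is whether dynasore's effect belongs to dynamin. It can also disturb membrane cholesterol and actin, and so inhibit some dynamin-independent uptake. To overturn the conclusion that most internalization needs dynamin, such effects would have to explain more than 60 of the 160 units lost. That is possible, but CFTR normally enters through clathrin-coated pits, which need dynamin for scission, and your dose and pretreatment are conventional for blocking that step. Dynamin inhibition is much the likeliest explanation. Incomplete inhibition would bias the estimate the other way, so the remaining 40 units needn't represent a separate pathway.

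You might also worry that the drug dims GFP or shifts the resting distribution. Either would probably show in the air groups, and both read 100, so a distortion large enough to matter is unlikely.

Report 80%, calculated as 1 − (140 − 100)/(300 − 100), with an interval derived from the four experiment-level values. I would write that dynasore inhibited smoke-induced intracellular CFTR accumulation by 80%, indicating that internalization is largely dynamin-dependent. Dominant-negative dynamin K44A would strengthen the attribution, but you can report this pharmacological estimate as it stands.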